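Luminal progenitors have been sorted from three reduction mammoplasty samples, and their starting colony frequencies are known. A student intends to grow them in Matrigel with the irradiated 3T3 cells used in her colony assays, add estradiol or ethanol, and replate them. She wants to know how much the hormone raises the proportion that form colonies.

Final frequency reflects every stimulus in the gel. Fibroblasts alone can nearly double it, so in the ratio of estradiol frequency to vehicle frequency, they inflate the denominator and hide most of a roughly twofold effect. Therefore seed progenitors alone, at 50,000 per 96-well gel, where they persist. Findings vary between laboratories, so pilot both formats.

Verify signaling with PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps on treatment day seven. PGR usually rises, but unchanged PGR and TFF1 alone cannot disqualify a culture.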